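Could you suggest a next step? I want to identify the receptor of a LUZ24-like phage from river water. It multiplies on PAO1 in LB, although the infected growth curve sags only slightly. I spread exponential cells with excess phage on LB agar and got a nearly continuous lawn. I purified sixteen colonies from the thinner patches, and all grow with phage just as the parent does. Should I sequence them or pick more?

Do neither yet, because these are probably sensitive survivors. In LB, exponential PAO1 displays little Psl, the receptor for some such phages, so mutants gain little advantage.

First find a medium in which the parent clears. Compare 24-hour curves with and without phage (10⁵ CFU/mL, MOI 1) in LB and MOPS with 20 mM acetate, calcium and iron. Choose one with visible clearing and a low infected-to-control area ratio. Keep it for precultures, selection, purification and retesting. Results vary between labs, so confirm the benefit with your own phage.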